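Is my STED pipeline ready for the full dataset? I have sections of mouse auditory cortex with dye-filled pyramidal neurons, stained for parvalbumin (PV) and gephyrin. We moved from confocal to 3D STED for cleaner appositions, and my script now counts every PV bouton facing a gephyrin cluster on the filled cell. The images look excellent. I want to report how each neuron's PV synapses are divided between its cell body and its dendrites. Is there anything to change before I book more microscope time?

**Best answer:** Change the postsynaptic marker. Gephyrin is undetectable at roughly a fifth to a third of somatic PV synapses but only about a tenth of dendritic ones, so your soma/dendrite ratio could be 10–25% low. Sharper images cannot recover synapses that your script excludes by definition.

Keep the fill and PV, and add VGAT and GABA-A receptor α1. Accept a VGAT-positive PV bouton when it touches the cell and lies within 0.15 µm, edge to edge in 3D, of an α1 punctum on that cell's surface. Treat that distance as a starting value, set thresholds against background, and vary them. Gephyrin should never disqualify a contact.

Next, shift the α1 channel to estimate chance matches. Measure detection separately for soma and dendrites, using synapses identified independently, ideally by electron microscopy. For each compartment, calculate:

corrected count = (scored count − false positives)/detection rate.

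Report total contacts alongside receptor-confirmed ones. Do run the validation, because the miss rates above rest on few animals and the completeness of α1 labeling is unmeasured.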